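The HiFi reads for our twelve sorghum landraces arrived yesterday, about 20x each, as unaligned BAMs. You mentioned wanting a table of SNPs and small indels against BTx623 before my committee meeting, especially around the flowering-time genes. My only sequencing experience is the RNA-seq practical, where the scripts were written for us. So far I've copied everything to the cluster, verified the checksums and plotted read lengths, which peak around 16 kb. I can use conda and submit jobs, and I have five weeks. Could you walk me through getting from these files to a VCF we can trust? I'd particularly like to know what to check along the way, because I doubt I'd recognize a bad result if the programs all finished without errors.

I'd align with pbmm2 (PacBio's wrapper for minimap2), call each landrace with DeepVariant and merge with GLnexus. Your 20x is enough, and five weeks is comfortable if you take one sample all the way through first.

Download BTx623 and its matching annotation from Phytozome, and index the FASTA with samtools faidx. Run pbmm2 align on each BAM with --preset HIFI, --sort and a unique --sample name. Next run DeepVariant's container through Apptainer with --model_type=PACBIO and --output_gvcf. Start with 16 to 32 cores, 64 GB and 12 hours per job. Merge the gVCFs using GLnexus with --config DeepVariant, then split and normalize with bcftools norm -m -any -f and your reference. Set genotypes to missing below GQ 20, below five reads or above twice the sample's median depth.

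After alignment, check samtools flagstat and mosdepth. Expect over 95% of reads mapped and depth near 20x. Poor mapping suggests contamination, while local doubled depth suggests extra copies piling onto one locus.

After calling, use bcftools stats -s -. Expect roughly one to a few million SNPs per landrace, a transition/transversion ratio around two and mostly homozygous calls, since sorghum largely selfs. Widespread excess heterozygosity suggests outcrossing, pooled plants or mixed DNA. Short, dense clusters of heterozygous SNPs suggest mismapping: reads from sequence that BTx623 lacks can land on related repeats and create false variants, even at the top mapping quality of 60. Mask clusters that also show clipped reads or odd depth. A PLINK PCA and pairwise distances will help expose swaps and duplicates.

Annotate with SnpEff, then inspect your flowering genes in IGV, watching for those clusters. BTx623 carries nonfunctional ma1 and ma6 alleles, so a working landrace allele can be labelled a frameshift. Recovering those known differences is a good positive control. Run pbsv too, because DeepVariant misses large insertions and deletions.

Export your table with bcftools query, keeping missing genotypes distinct from reference calls. Aim to have it by week three, leaving time to Sanger sequence the variants you'll highlight.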